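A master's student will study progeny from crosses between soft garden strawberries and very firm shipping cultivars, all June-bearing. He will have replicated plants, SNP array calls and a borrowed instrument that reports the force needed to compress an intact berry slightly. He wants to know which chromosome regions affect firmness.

**Why might the instrument alone disappoint him?**

In soft to very firm families, trained hand scoring finds associations that a compression tester misses, though how widely this holds is unsettled.

**Would agreement with hand scores validate it?**

No. The gap occurs even when they correlate.

**How should he choose?**

He should compress each berry, then have trained assessors grade its skin and flesh separately from one to nine. He should compare broad-sense heritabilities and correlations between genomic predictions and withheld genotype means. Both scores stay primary unless the instrument equals them on each criterion.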